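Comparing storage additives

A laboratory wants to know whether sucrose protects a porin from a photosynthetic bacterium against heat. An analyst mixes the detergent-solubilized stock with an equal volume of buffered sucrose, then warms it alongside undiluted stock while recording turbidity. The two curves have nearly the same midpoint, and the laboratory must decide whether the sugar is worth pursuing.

Mixing halved both protein and detergent, which could conceal a benefit. At an unchanged ratio, concentrated samples can aggregate later, seemingly because detergent's protection outweighs protein crowding even with ample spare micelles.

To separate these influences, measure sugar-free midpoints across a fivefold protein range at fixed detergent, and across an eightfold range of both at fixed ratio. The trends may oppose each other. Both need measuring, because this behavior is sparsely documented and may differ in denaturing detergents. Then retest sucrose with final protein concentration, detergent concentration and heating rate equal to the control's.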